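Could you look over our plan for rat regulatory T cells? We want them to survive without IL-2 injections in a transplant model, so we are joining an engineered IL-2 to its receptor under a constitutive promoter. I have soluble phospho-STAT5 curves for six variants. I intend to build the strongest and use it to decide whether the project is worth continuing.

A failure with that construct could wrongly condemn the whole project. Once tethered, a potent ligand can leave cells effectively starved while a weak one sustains them.

Build strong, intermediate and weak selective variants, each with several linkers, since linker preferences differ. Withdraw cytokine alongside starved and fed controls. Divide the reporter-positive fraction on day five by that on day one, then confirm the leaders with Bcl-2 and dye dilution. The reversal has only limited support, from mice, so this screen must establish the order in rats.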